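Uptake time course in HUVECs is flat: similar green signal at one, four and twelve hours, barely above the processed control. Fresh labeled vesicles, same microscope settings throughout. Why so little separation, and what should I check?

Most likely the signal is too close to the detection floor to show a trend, so I wouldn't read this as a plateau. Check these in order:

1. Too little labeled material may be reaching the cells. Compare the final preparation with the processed control in a plate reader, and count particles before and after cleanup. If recovery is poor, start with more material and drop a transfer or spin. If particles survive but are dim, use fresh dye and, for CFSE, an amine-free buffer.

2. Background may be hiding uptake. If untreated HUVECs are as bright as the control, autofluorescence dominates, so use phenol red-free medium and a far-red label. If the control is brighter, improve dye removal.

3. The label may disappear as fast as it enters. Fluorescein and GFP dim in acidic endosomes, whereas Alexa Fluor 647 does not. Detergent permeabilization can also strip membrane dyes.

4. You may be seeing only surface binding. Confocal slices and a one-hour comparison of 4 °C with 37 °C should reveal this.

Next, try your current dose alongside three and ten times as much for four hours, with matched controls. Once you have clear separation, repeat the time course, staggering additions so all wells finish together. If imaging remains marginal, flow cytometry on trypsinized cells is better at resolving small shifts.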